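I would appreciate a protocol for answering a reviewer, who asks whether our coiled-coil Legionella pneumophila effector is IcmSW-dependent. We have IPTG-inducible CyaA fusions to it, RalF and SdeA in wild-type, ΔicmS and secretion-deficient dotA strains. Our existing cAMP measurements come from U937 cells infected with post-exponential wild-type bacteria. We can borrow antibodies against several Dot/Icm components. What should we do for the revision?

The most important change is to use late exponential bacteria. When ΔicmS cells enter stationary phase, ClpAP degrades the coupling protein DotL, and export falls even for effectors that need no adaptor. Your usual cultures could therefore give the reviewer a false yes. Matching phase and expression cannot help, since the wild type retains DotL. Younger cultures work because their apparatus is already functional and IPTG drives the fusion.

1. Borrow the DotL antibody. Sample wild type and mutant hourly from early exponential into stationary phase, record densities on your own instrument, and blot equal cell amounts. Note when the mutant's band begins fading.
2. Choose an IPTG concentration that gives comparable, detectable fusion levels. Add it in early exponential phase for about 2.5 hours, a practical duration that has not been shown to be optimal.
3. Harvest while density is still climbing and mutant DotL matches wild type. If induction would run past this point, begin it sooner.
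4. Wash the bacteria, centrifuge equal numbers onto differentiated U937 cells, and measure cAMP one hour later. Collect fresh wild-type readings alongside the others.
5. For each fusion, calculate relative export as (ΔicmS cAMP − dotA cAMP) / (wild-type cAMP − dotA cAMP).
6. Read the controls first. RalF should be close to one and SdeA much lower. If so, a low value for your effector supports dependence. If RalF is low despite equal expression, repeat with an earlier harvest.

Should the reviewer want more, overproducing DotL should relieve any defect caused by its loss. You could also test DotL lacking its last 58 residues, which cannot bind IcmSW, remains stable without IcmS, and selectively impairs dependent effectors. Avoid internal binding-site deletions, which are still degraded without IcmS.

I cannot say how large the late-harvest bias would be in your hands. Assaying RalF at both phases will tell you.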